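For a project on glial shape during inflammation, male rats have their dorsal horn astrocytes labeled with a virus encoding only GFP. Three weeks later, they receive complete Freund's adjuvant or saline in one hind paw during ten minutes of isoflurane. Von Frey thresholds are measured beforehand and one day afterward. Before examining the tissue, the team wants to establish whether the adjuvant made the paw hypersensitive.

1. When can anesthesia at dosing erase later hypersensitivity in an astrocyte experiment?

It can do so during acute Gq-DREADD activation, when touch and movement in the first minutes appear to decide whether nociceptive synapses strengthen or weaken.

2. Is that happening here?

No, these astrocytes carry only a fluorescent label. The stimulus is paw inflammation, which develops over hours and persists long after the rats wake.

3. What should the team do?

They should keep the routine anesthesia and compare changes from baseline between adjuvant and saline groups. A reliably larger fall with adjuvant demonstrates hypersensitivity.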